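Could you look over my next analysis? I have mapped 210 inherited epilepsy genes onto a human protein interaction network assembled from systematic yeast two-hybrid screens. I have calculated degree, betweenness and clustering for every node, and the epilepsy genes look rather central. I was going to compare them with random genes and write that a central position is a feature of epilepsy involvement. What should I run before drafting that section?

Your controls need to do the same jobs as your epilepsy genes. Disease genes concentrate in certain functions, and those functions have characteristic network positions. Systematic screening leaves that biology intact, and matching on degree would not balance it.

1. Take Gene Ontology biological process annotations with ancestors, dropping electronic and interaction-derived evidence. Keep terms with at least 500 genes whose children each have fewer, adjusting to get several dozen.
2. Use only annotated network genes. Remove epilepsy and related disease genes from the control pool.
3. Draw a set S as large as your remaining disease set D. Score it as Σₜ(Dₜ − Sₜ)², using gene counts for each term t.
4. Propose random member-for-outsider swaps, accepting only those that lower the score. Stop at zero or 100,000 proposals, checking for a plateau. Sampling term by term fails because genes carry several annotations.
5. Build 1,000 sets independently, check their fit and overlap, and draw unmatched sets too.

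At each quartile, take p as the fraction of control sets at least as extreme, and report both comparisons. If the centrality disappears after matching, functional composition could explain it. If it persists, it goes beyond the annotated functions, though causation remains unproven.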